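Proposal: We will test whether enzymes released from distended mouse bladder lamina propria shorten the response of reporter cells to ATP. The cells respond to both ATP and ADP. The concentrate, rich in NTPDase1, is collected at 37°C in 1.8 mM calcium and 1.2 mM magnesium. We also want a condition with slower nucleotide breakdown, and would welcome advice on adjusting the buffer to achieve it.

Review: You are asking one adjustment to slow several consecutive reactions in a crude mixture. Different catalysts can have different requirements, so one step may accelerate while the next stops, piling up the intermediate. Your intermediate is ADP, which the cells detect, so a prolonged response could be mistaken for ATP survival.

NTPDase1's properties make calcium removal look like a gentle brake. In this mixture, however, EGTA with magnesium retained can speed ATP hydrolysis while blocking ADP hydrolysis. Results from other labs are mixed, so check before choosing. Compare both ions, calcium alone, magnesium with 5 mM EGTA, and EGTA with neither ion. In each, follow 2 µM etheno-ATP and etheno-ADP separately for an hour by fluorescence HPLC. Removing both ions is the likeliest way to preserve ATP, but adopt it only if both reactions slow and your cells tolerate it.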